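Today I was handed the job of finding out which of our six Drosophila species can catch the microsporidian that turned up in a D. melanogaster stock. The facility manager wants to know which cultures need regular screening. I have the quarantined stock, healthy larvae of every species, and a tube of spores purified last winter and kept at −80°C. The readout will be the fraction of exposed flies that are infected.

Most people would thaw the tube and trust it if D. melanogaster became infected. But stored spores might still infect that easy host after losing the ability to infect a marginal one, and I would wrongly exempt a species from screening.

I will instead purify spores from the quarantined flies and feed equal doses to all six species that day, unfrozen, with unexposed controls. Only then will I record any negatives. The evidence is scant and comes from nematode parasites, so I will also freeze a portion and retest it on the least susceptible host.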